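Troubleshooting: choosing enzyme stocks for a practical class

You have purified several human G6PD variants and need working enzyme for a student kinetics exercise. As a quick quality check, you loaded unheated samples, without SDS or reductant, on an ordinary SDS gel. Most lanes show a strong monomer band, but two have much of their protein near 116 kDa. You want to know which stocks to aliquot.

Likely cause: Those two stocks may be defective. Although G6PD monomers are inactive, working enzyme comes apart on this gel, leaving about 70% monomer. Impaired binding of structural NADP+ gives a faulty dimer that persists and migrates slowly, so choosing the strongest dimer could leave the class with dead enzyme.

Remedy:

1. Incubate every stock identically beside wild type and, if available, the defective control K403Q.
2. Resolve the 116 kDa region. Box its top, middle and bottom bands separately, and box the monomer.
3. Subtract background and divide each intensity by the total of the four.
4. Compare each fraction with wild type over at least three independent runs, using one-way ANOVA and Dunnett's test.
5. Hold back stocks with more top dimer and less monomer. Confirm the defect by activity and size-exclusion chromatography, and check that full denaturation removes the shift.

Assay the remaining stocks too, since a normal lane can hide poor function. Results differ between laboratories, so verify that your controls separate before discarding anything.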